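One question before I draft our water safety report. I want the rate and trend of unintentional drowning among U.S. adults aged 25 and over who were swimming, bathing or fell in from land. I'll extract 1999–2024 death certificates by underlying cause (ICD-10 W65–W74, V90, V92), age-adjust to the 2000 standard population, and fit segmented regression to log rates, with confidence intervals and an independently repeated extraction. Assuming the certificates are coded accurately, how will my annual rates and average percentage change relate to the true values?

Consider how each person reaches the water. One slips under in a bath, another tires while swimming, and a third falls from a bank. They receive codes within W65–W74 and belong in your report. A fourth is fishing when his boat capsizes, and a fifth falls overboard. They receive V90 and V92, the watercraft drowning codes. Neither was swimming, bathing or falling from land, yet your extraction counts both. Accurate coding guarantees their inclusion, and a repeated extraction will reproduce it.

The addition is large enough to matter. Boating accounts for several hundred adult drownings a year, roughly 10–15% of your total, whereas counting error in an annual rate is around 2%. Age adjustment won't remove it, and the confidence intervals won't reflect it. The other and unspecified drownings in W73–W74 leave some uncertainty about circumstances, but most probably belong in your population, so dropping them would create an undercount.

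The trend would be unaffected only if boating deaths kept a constant share. If that share fell from 15% to 10% over the period, for example, your annual percentage change would be about 0.2 points too low, which matters when the overall trend is shallow.

Expect your annual rates to be too high, by roughly 10–20%, and your average percentage change to blend two trends. It will probably understate any rise, since boating mortality has generally eased, though the separate series must confirm that. Use W65–W74 alone, refit the joinpoints, and report V90 and V92 separately if useful.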